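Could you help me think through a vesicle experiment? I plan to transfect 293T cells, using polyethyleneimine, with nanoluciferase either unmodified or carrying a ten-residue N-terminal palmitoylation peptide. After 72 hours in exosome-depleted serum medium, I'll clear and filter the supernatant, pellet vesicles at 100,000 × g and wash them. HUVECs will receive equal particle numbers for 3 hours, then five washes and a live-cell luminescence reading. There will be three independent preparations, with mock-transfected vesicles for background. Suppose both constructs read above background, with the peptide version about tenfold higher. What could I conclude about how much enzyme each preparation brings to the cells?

If your tenfold difference turned out to be misleading despite a clean mock, the cause would be something luminescent, or able to become so, that travels with the vesicles. Mock preparations contain no nanoluciferase, so they cannot reveal that.

One candidate is leftover polyethyleneimine-plasmid complex, which can co-pellet and might make the HUVECs produce their own enzyme. However, it would have to survive 72 hours and filtration, then express appreciably within three hours in cells that transfect poorly, and do so very differently for two nearly identical plasmids. That is unlikely to rival the ready-made enzyme you are adding.

Free nanoluciferase is another candidate, because it is bright, stable and released into the medium. Washing the pellet and then washing the cells five times should remove nearly all of it. Any residue would matter most for the weaker, unmodified sample, and would tend to shrink your difference.

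The remaining concern is location. The substrate reaches enzyme both outside and inside cells, so vesicles stuck to the surface count alongside internalised ones. That contribution could be substantial at three hours, but it limits claims about entry more than it affects the comparison of what arrives.

You could conclude that both preparations bring active enzyme to the cells, and that the peptide version gives roughly ten times more cell-associated activity per particle added, after background subtraction. The likeliest reason is better loading through membrane anchoring, which you can check by measuring luminescence in equal particle numbers of each input. The result would not by itself show greater vesicle uptake or release into the cytosol.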